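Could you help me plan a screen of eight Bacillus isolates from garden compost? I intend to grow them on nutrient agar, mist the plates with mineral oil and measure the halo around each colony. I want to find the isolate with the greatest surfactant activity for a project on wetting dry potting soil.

Measure colony extracts too. On 1.5% tryptic soy agar, a Staphylococcus aureus strain can have a smaller halo than S. epidermidis yet a more active extract. That reversal is unproven for your Bacillus, so start by checking whether the two assays agree.

Using three independent cultures each, vortex unsprayed colonies in 500 µL of sterile water, matching age and optical density. Put 20 µL on Parafilm M beside water and 1% SDS, and measure diameters after one minute. Wider drops mean greater activity. Rank halos and drops separately, and name the assay behind your choice.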